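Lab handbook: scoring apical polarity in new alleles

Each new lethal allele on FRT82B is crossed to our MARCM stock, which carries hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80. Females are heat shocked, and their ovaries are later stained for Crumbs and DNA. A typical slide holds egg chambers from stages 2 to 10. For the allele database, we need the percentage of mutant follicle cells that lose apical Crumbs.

1. Stage every chamber, and count green cells only before stage 6. Later, actin-Gal4 probably outstrips Gal80, and green non-mutant cells lower apparent penetrance.

2. Inspect matched flies without FLP, because that boundary rests on limited observation.

3. For older chambers, mark clones by loss of ubiquitin-driven nuclear GFP, which needs no Gal4.

4. Tease those ovarioles apart gently, pipetting only once fixed. Injured cells can look healthy yet lose both GFP and Crumbs.

5. Seek twin spots and examine identically handled, clone-free ovaries, since careful dissection still leaves some false clones.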